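Sparse labelling is meant to light up a few neurons so that their branches can be traced. A dilute driver vector switches on a second, fluorescent vector. But a dilution that suits the hippocampus can leave infected Purkinje cells in the cerebellum dark, probably because they need more driver to trip the switch.

Now consider UltraID, an enzyme that tags neighbouring proteins with biotin. A brief, small dose of biotin works in cell lines, yet can give a blank blot in primary T cells, possibly because their own enzymes compete for it. Given more biotin and more time, they label.

In both cases, a test tuned on an easy target makes a working system look dead. Keep that in mind as we turn to the lung.

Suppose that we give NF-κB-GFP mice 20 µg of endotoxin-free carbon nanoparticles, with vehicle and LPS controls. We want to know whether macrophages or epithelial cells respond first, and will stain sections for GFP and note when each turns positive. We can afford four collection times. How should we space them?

Before choosing hours, ask whether anything will turn positive. LPS is our hippocampus or cell line, the easy case, while carbon-exposed cells are the difficult target. At 12 hours, carbon can recruit neutrophils and raise chemokines while no cell type stains, probably because the method is too insensitive. We might spend every animal and conclude that neither population responds.

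The neuroscientist can add driver, but if we add carbon we are studying a different exposure. So we change the measurement, and time the response by qPCR of purified type II cells and macrophages. Collect at 3, 6, 12 and 24 hours, with matched controls and at least four independent preparations each. Measure Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz. A population's first detected response is the earliest time at which several rise reproducibly, with or without GFP.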